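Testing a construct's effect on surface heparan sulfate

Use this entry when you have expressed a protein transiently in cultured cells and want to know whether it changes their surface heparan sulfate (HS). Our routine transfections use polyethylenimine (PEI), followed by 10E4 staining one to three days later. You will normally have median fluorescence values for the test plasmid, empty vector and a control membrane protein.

The usual approach matches PEI across wells, but this does not cancel its effect. PEI promotes HS uptake, and a protein that opposes the loss can outstain both controls without changing resting HS.

1. Deliver all three plasmids with Lipofectamine as the primary comparison, and with PEI in parallel, to expose reagent dependence.
2. Include untreated cells to establish resting HS. Harvest everything together without trypsin, which cleaves proteoglycans.
3. Compare each empty vector with untreated cells first. If the lipid also alters staining, use electroporation or stable inducible expression.
4. Verify comparable surface expression with a probe that does not bind HS, since unequal expression could mimic reagent dependence.
5. Calculate R = test / empty vector from background-subtracted medians. Quantify dependence as log(R with PEI) − log(R with lipid), with a confidence interval over independent transfections.
6. Treat a rise above untreated cells with both reagents as support for increased HS. Report a PEI-only return toward baseline as PEI-dependent.

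Evidence for protection is limited to one protein and cell line, so check your own system.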